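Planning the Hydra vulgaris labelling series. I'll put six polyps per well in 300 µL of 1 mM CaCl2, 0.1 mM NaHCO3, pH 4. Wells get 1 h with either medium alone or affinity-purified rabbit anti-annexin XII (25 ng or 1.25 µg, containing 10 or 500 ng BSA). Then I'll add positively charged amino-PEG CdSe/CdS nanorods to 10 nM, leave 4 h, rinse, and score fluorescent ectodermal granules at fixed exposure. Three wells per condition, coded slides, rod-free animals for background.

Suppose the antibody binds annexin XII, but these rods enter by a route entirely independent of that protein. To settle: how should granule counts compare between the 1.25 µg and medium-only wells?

Let's follow an ectodermal cell. For the first hour we sit in dilute acidic medium, with or without roughly 28 nM IgG and 25 nM albumin. Antibody may bind any exposed annexin, but our entry route doesn't use it. Then rods arrive, stick to our negatively charged surface and are internalised over four hours. Five hours at pH 4 is a tolerable stress, shared by every well, and the rinse leaves internal granules in place.

Could protein coat the rods before they reach us? We have only about five protein molecules per rod. At pH 4, both IgG and albumin are net positive, like the rods, so binding is disfavoured, and PEG discourages it further.

Could those positive proteins mask our surface instead? Some will adsorb, but they would need to occupy much of our glycocalyx and hold it for hours against highly multivalent rods. At roughly 6 µg/mL total protein, that is unlikely.

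So we should still be taking up rods normally, and we expect about the same granule counts in the 1.25 µg and medium-only wells, both well above rod-free background. The 25 ng wells should match them too.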